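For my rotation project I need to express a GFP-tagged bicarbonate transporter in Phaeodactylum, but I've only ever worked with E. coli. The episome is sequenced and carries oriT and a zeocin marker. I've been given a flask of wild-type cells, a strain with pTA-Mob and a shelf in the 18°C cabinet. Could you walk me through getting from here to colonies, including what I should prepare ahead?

You'll use conjugation, which takes about a month.

1. Subculture the diatoms in L1. Pour ½×L1 1% agar plates: some with 5% LB, and some with 100 µg/mL zeocin (store dark).
2. Transform the episome into the pTA-Mob strain, selecting with gentamicin plus its bacterial marker.
3. Grow 2.5 × 10⁷ diatoms per 5% LB plate for four days, illuminated at 18°C. The LB improves both growth and colony yield. Check the culture microscopically first: a few bacteria are fine, but heavy contamination needs cleaning up. Scrape several plates and adjust to 5 × 10⁸/mL.
4. Grow 50 mL of donor to OD600 0.9, pellet, and resuspend in 500 µL SOC.
5. Mix 200 µL of each, spread on fresh 5% LB plates, and incubate for 90 minutes at 30°C in darkness.
6. After two days in the cabinet, scrape and divide among zeocin plates.

Expect brown colonies in two weeks. Include a no-donor control, which should stay blank.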